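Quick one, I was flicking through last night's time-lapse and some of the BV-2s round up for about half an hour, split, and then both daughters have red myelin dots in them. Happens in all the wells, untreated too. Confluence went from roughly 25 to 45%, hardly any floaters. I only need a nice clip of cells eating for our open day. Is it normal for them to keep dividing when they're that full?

Yes, that's normal. BV-2s are immortalised and keep dividing with myelin on board, and 45% confluence leaves them plenty of room. Rounding up for half an hour is ordinary mitosis, and both daughters have red dots because they share out the parent's myelin-filled lysosomes.

For the clip, pick a well-separated cell early in the run that starts dark and turns red, crop around it, and export the phase and red overlay as a looping MP4 at about 10 frames per second. Keep a division in if you can, as visitors will enjoy seeing a cell split its lunch between its daughters.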